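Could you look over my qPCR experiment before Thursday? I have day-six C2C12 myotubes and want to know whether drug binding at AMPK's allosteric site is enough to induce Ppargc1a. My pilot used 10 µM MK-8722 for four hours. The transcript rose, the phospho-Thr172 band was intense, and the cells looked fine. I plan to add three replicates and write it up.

Change the dose before replicating. At 10 µM, MK-8722 can suppress respiration in healthy-looking cells, so AMP may be driving part of your induction. That intense Thr172 band is a warning, though not proof.

Test 0.1 to 10 µM for four hours in your usual medium, with phenformin as a stress control. Run the qPCR at the lowest concentration giving strong phospho-ACC and phospho-raptor with Thr172 close to vehicle. Expect about 1 µM or less, but let your blot decide, because that estimate comes from short treatments in few cell types.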